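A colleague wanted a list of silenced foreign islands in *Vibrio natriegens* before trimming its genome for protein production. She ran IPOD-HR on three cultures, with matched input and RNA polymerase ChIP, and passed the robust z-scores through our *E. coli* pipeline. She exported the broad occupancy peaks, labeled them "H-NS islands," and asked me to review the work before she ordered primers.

Call sustained negative domains as well as peaks before labeling anything H-NS. IPOD measures recovery at a phenol-chloroform interphase, and silencer-bound DNA can be depleted there. In the related *V. cholerae*, AT-rich acquired regions that overlap H-NS binding often score negative. Its positive domains are silent too, but are GC-richer and enriched for metabolic genes. Her list could therefore look sensible while omitting much of what she wants, however far she relaxed the cutoff.

She should first look at the sign of any known silenced islands, then smooth her scores over 256 bp and 512 bp windows. A domain starts wherever the 512 bp track's median across at least 1,024 bp exceeds the 256 bp track's 90th percentile, or the 75th for loose calls. It grows while the median stays above that threshold and stops at a zero crossing. She should then multiply the scores by −1, recalculate the thresholds, and repeat to make a separate list.

Each negative call must already be depleted in IPOD versus input, because polymerase subtraction can itself dig troughs at busy genes. Both lists also need low polymerase occupancy or expression, agreement among her cultures, and adequate uniquely mapped input. Poorly mapped repeats count as missing data.

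Before filtering on composition, she should compare each list with the remaining genome for AT content, mobile elements, and known binding sites, using permutations that preserve domain lengths. The negative class is the likelier H-NS territory, but she should keep both.

The label remains provisional, since even the *V. cholerae* assignment rests largely on ChIP-seq from another strain. If she can obtain an *hns* deletion, she should look for increased polymerase occupancy and transcripts within each wild-type domain, as only some may respond. Where H-NS caused depletion, its loss should raise the IPOD score.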